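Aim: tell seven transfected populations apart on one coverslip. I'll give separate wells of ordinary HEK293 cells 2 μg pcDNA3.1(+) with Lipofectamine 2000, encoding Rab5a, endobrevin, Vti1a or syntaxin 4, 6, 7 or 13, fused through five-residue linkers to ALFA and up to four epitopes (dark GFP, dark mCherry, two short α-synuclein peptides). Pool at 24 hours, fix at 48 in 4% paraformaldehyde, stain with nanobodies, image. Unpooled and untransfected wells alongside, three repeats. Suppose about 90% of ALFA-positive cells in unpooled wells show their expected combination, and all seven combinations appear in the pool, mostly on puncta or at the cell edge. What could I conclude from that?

The unpooled wells supply cells of known identity, so the question is whether their accuracy transfers to the pool. Constructs, expression time and staining are shared, but pooled cells have been replated among neighbours carrying other codes. Overlapping edges or carried-over transfection complexes could therefore create mixed combinations that unpooled wells cannot reveal. To undermine the result, this would have to affect a sizeable share of cells. Most uptake has occurred by 24 hours, washing and replating remove much of the remainder, and overlap affects mainly cell boundaries, so the added error should be small.

A second difference is that a missed epitope is an obvious error in an unpooled well, but may pass as another valid code in the pool. That error does not cancel, although the controls indicate its size: about one cell in ten, including those with invalid codes. It is unlikely to manufacture a whole population, especially when each construct is seen to express and read correctly alone. Tabulating the wrong calls by construct will show which pairs are confused.

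Bulky tags on overexpressed Rab5a and SNAREs could also disturb trafficking. Identification, however, requires only that the epitopes remain together and stainable, which the unpooled result demonstrates. Even a functionally impaired protein would report the right code.

The reasonable conclusion is that the barcodes work and that all seven populations can be distinguished on one coverslip. Roughly 90% of ALFA-positive cells should be read correctly, perhaps slightly fewer where cells touch, while ALFA-negative cells remain unassigned. Puncta and edge staining fit the expected endosomal and plasma membrane locations, though normal trafficking function would be a separate claim.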